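A product that can leave its maker will make production seem more widespread than it is.

Plant biologists map gene activity with mCherry, a fluorescent protein, directed into the endoplasmic reticulum to keep it in its own cell. Some remains free and passes into adjacent root cells, where its glow resembles weak expression.

Immunologists place single cells in open particles that trap secreted antibody. While the particles are loaded together, antibody from one cell can settle on another's particle, creating a false secretor. Each method relies on a boundary that the product gets past.

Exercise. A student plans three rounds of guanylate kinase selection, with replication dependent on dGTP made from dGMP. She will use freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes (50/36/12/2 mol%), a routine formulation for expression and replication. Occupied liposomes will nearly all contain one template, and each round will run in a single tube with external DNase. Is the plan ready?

Solution. This plan also trusts a boundary to keep a product with its maker, and any escape will reward non-producers. Active liposomes match the expressing root cells and true secretors, while inactive ones match their falsely positive neighbours. The analogy only raises the question, but cross-feeding does occur with this membrane, probably because even charged nucleotides leak. Single-template loading cannot stop it, so dead variants will persist longer than she expects.

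She should start with 30 mol% cholesterol to tighten lipid packing. For 10 mg, combine 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg cardiolipin and 1.74 mg cholesterol. Protection is partial and the optimum unknown, so she should test both membranes in replicate. Encapsulate active and inactive templates separately, and incubate them alone and mixed 1:1 after the last thaw, with DNase outside. Greater inactive amplification in the mixture, by specific qPCR, indicates cross-feeding. Adopt the membrane giving the best enrichment with enough recoverable active DNA.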